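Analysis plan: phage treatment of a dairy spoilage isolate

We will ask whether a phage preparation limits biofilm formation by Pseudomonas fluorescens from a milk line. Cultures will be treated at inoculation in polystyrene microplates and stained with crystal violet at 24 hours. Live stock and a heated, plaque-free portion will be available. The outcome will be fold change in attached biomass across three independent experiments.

The denominator will be wells receiving an equal volume of plain medium. Heated phage stock appears to promote early biofilm in Shewanella oneidensis, and a similar response here would conceal stimulation or overstate suppression if it served as the reference. Because findings vary among laboratories, we will test our own heated stock, identically diluted, as a separate treatment. Each experiment's blank-corrected means will give live/medium and heated/medium ratios, and both will be reported. Unless heated/medium is consistently near one, we will also present live/heated, keeping live/medium as the primary outcome.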